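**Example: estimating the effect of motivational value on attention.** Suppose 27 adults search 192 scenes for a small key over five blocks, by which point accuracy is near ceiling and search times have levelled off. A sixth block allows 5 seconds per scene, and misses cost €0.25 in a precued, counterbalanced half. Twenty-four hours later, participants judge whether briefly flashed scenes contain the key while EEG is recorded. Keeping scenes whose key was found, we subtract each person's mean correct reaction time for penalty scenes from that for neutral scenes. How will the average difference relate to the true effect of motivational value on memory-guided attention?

Your subtraction borrows from spatial cueing tasks, where locations are equally well known in both conditions and correct responses represent most trials. The question is whether remembered scenes share those properties.

The threat could make people search harder and learn the penalty locations better. To explain the result, though, one exposure would have to add appreciable learning after five identically treated blocks have brought performance to a plateau. That leaves little room, and the neutral scenes get the same extra exposure. Better overnight retention of penalty locations would be one route by which value acts, so it belongs in the effect.

Selection could also matter if many more keys were found under threat, but near-ceiling performance means few scenes will be dropped. Brief flashes will produce more errors, so check that faster correct responses don't come with more false alarms or lower sensitivity. With no penalty described at test, there is little incentive for a large shift in caution.

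I would expect your average difference to approximate the true reaction-time effect, without substantial systematic bias. A positive value means that penalty-associated memories speed detection, with counterbalancing removing differences in scene difficulty.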